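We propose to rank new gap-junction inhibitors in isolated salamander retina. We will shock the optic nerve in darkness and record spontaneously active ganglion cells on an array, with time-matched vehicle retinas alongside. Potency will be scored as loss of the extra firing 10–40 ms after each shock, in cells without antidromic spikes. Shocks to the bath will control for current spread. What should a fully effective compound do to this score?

Rundown could mimic a drug effect, but your vehicle retinas cover that. My concern is that the score gets its meaning by elimination: two direct routes are excluded, and whatever remains is called coupling. A strong stimulus can change how readily cells respond, as well as sending signals between them. Controls that show only where the stimulus must be applied cannot separate those effects.

Here, moving the electrode into the bath removes every consequence of stimulating the nerve at once, and a missing antidromic spike shows only that no full spike was detected returning along the axon. I expect even a good inhibitor to leave much of your score standing, so you would discard useful compounds.

In salamander, the brief excitation survives a gap-junction blocker that removes the later suppression. It may partly reflect a transient change in intrinsic excitability, although that evidence is indirect and blockade may be incomplete.

Please validate each phase before screening. Choose cells firing above 1 Hz, deliver 100–200 shocks 1–1.5 seconds apart, and follow firing out to 640 ms against the 320 ms before the shock. Repeat in the same cells with 100 µM meclofenamic acid as a reference, expecting suppression to vanish while excitation persists. Blocking inhibition also removes suppression, so hits will need an independent coupling assay. With that provision, rank the compounds by loss of suppression and report the early firing separately.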